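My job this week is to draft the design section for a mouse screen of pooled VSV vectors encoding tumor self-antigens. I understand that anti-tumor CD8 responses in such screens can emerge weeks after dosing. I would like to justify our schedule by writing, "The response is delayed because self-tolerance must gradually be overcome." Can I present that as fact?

The customary day 10 harvest follows antiviral kinetics and can miss an immunogenic antigen. I can say plainly why: the anti-tumor response takes weeks to develop, and the reduced pooled dose initially leaves it below detection. I should specify that this is known for Lcn2 in VSV-IFNβ, in C57BL/6 mice with liver tumor targets.

The cause of the slowness is unknown, however, so my tolerance sentence is speculation. I will replace it with: "Because responses can emerge late, we will judge candidates about 30 days after the final dose and retest negatives individually at full dose."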